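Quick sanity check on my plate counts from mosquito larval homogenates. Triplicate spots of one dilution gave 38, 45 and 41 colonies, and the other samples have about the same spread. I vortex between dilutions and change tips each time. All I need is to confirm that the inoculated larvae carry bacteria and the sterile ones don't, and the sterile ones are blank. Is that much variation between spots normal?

Yes, that is normal, and your counts are good. With a mean of about 41 colonies, random sampling alone gives a standard deviation of roughly 6, the square root of the mean. Yours is about 3.5, and even an occasional spot near 30 or in the low 50s would be unremarkable. There is nothing to change in your pipetting.

Colonies from the inoculated larvae and blank spots from the sterile ones answer your question. If you want a number for your records, divide the mean count by the spot volume in mL, multiply by the dilution factor and the total homogenate volume, and divide by the number of larvae to get CFU per larva. Treat the three spots as one measurement, since they come from the same homogenate.

For the sterile group, the most convincing blank comes from undiluted homogenate, because a small, diluted spot can miss a light contaminant. If you aren't already doing so, spread 100 µL neat and keep the plate for about five days to catch slow growers. Otherwise, record the result and carry on.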